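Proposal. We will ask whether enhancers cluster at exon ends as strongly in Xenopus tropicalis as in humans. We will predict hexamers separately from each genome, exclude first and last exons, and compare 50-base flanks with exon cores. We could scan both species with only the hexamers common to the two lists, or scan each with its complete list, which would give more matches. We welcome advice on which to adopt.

Review. The second option scores the two groups against different, unverified criteria. Mistakes peculiar to one set of criteria then appear as traits of that group, and extra counts do not average them out. Spurious frog-only hexamers could shift the frog's enrichment in either direction and be read as amphibian biology. I therefore prefer the common set, provisionally.

I know of no such fault in frog, but a species' own predictions can suit it badly. The zebrafish list is largely C-rich and A-poor, and favours amino acids depleted at zebrafish exon ends, despite their close resemblance to mammalian ends. Artefacts are probably responsible.

The authors should examine the composition of shared and frog-only motifs against coding sequence and verified enhancers. They should also regress amino acid frequencies on distance from the boundary and confirm that frog and human slopes agree. If so, they should use the common set, provided that amino acid representation in it correlates negatively with those slopes. As it may be small, they should test the human list likewise, and report frog-only motifs separately.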